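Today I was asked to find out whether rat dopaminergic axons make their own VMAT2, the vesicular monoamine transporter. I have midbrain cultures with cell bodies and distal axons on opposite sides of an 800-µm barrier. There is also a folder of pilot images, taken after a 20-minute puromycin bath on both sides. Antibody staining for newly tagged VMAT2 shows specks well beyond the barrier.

Each speck marks where a tagged chain ended up. With both sides bathed, somatic products could have ridden fast transport past my barrier within the pulse, so the pilot cannot establish origin.

I will therefore pulse one side per chamber, at lower volume, and fix straight away. Axonal dosing should leave cell bodies essentially unlabelled, and signal above inhibitor-treated axons would then support local synthesis. Somatic dosing should label cell bodies and show how much signal reaches axons. Crossover is poorly characterised across proteins, so I must measure VMAT2's myself.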